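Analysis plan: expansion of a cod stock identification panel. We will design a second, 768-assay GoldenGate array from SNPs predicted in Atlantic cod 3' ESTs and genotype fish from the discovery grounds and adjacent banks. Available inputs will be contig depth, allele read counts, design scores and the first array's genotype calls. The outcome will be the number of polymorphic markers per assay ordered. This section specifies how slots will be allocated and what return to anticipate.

Slots will go first to untried contigs and contigs whose earlier assay failed, with previously monomorphic contigs used last. The first two classes yield a marker from roughly half of assays and the last from roughly a third. A single category of unsuccessful contigs would hide this difference, leading us either to drop productive candidates or to buy less productive ones unnecessarily.

Candidates must have at least four reads and a minor allele frequency above 25%. We will label each by its contig's earlier result and draw from the untried and failed classes without preference. On a failed contig, we will target a different SNP. Slightly more of these assays are expected to fail, but their marker yield is comparable.

A full array from the preferred classes should return about 380 markers. Any slots assigned to monomorphic contigs will be budgeted at three per marker, and candidates hand-picked by annotation at nearer four. Monomorphic contigs will be admitted only for required genes or for slots that remain empty.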